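When testing whether a protein is needed for DNA break repair, it is common to confirm knockdown by western blot and a global substrate, then read unchanged repair as evidence that the protein is dispensable. That inference is unsafe. In human cancer cells with a single induced break, a strong bulk knockdown can leave substantial chromatin immunoprecipitation (ChIP) signal at the break, with recruitment merely reduced or delayed.

Measure occupancy and the local substrate mark throughout the time course. This reveals residual recruitment that westerns miss, although it does not settle whether the protein is required. For SIRT1, which deacetylates p53 K382 and histone H4K16, proceed as follows, treating doses and times as starting values.

1. Transfect 25 nM targeting or non-target siRNA on three consecutive days.
2. On day four, induce the nuclease for 4 hours (1 µg/ml tetracycline in a tet-inducible system). Collect uninduced cells and cells 0, 4, 16, 24 and 48 hours after washout.
3. Crosslink at room temperature with 0.5 mM disuccinimidyl glutarate for 30 minutes, then 1% formaldehyde for 10 minutes.
4. Sonicate, and blot a portion for SIRT1 and acetyl-p53.
5. Use the same material for SIRT1 and H4K16ac ChIP near the break, normalizing to input, and compare both with repair at each time.

The cause of the mismatch is unknown. One site may need so few molecules that the residual pool supplies it. Alternatively, the signal could come from poorly transfected cells or antibody cross-reactivity, the latter making an effective knockdown look inadequate. Local measurement guards against a premature claim whichever explanation holds.

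Accept unchanged repair, within your assay's sensitivity, when non-target cells show clear recruitment and knockdown cells show none throughout the time course. Where recruitment persists, the first thing to try is a knockout or degron, with the local measurements repeated.

The mismatch is established for SIRT1 with one siRNA reagent at an engineered I-SceI break in one MDA-MB-231 clone. Other proteins, cell lines, endogenous loci and multiple simultaneous breaks are untested, so treat local depletion there as something to measure. Positive results remain informative: in this system, partial SIRT1 depletion largely prevents DNMT3B recruitment and reduces DNA methylation in silenced clones.

By default, report unchanged repair after knockdown as leaving the requirement unresolved, and measure depletion at the break before calling the protein dispensable.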